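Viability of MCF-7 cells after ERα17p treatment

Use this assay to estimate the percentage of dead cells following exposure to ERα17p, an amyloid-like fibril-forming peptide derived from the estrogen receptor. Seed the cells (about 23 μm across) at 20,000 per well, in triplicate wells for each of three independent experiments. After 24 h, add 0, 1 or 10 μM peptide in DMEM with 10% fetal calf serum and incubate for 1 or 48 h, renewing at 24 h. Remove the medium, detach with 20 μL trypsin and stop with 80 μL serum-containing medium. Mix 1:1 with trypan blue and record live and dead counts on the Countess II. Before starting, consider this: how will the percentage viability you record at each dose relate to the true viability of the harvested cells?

Let's start with what gets counted. We harvest about 20,000 cells into 100 μL and dilute twofold, giving 100,000 per mL. The counter images roughly 0.4 μL, so we see about 40 cells, perhaps two or three times that after growth. Just ten extra dark objects would turn a true 95% viability among 40 cells into 76%.

Could the peptide supply them? Assuming 100 μL of medium, 10 μM gives us 1 nmol, or about 2 μg. That is roughly 1.5 million cubic micrometres of solid peptide, equivalent to 3,000 compact particles 10 μm across. Fibril clumps are mostly water, so the same mass could make tens of thousands, rivalling the cell number. Trypan blue is related to Congo red and binds amyloid, and the Countess can score stained clumps of this size as dead cells.

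We do remove the medium, and serum and trypsin may reduce aggregation. However, there is no wash, settled fibrils can stick to cells and plastic, and they often resist brief proteolysis. If a tenth of the peptide carries over as loose clumps, we get roughly 3,000 false dead cells, enough to lower a 20,000-cell reading by about twelve points. Renewal at 24 h adds a second load. Discarding floating dead cells biases us the other way relative to the whole well, but does not affect the comparison with harvested cells.

We should therefore expect recorded viability to be about right without peptide, slightly low at most at 1 μM, and falsely low at 10 μM, possibly even at 1 h, mimicking dose-dependent toxicity. To measure the error, we should process cell-free peptide wells identically and inspect the images. Gating around the 23 μm cells will help, but may exclude shrunken dead cells, so we should confirm with Hoechst and propidium iodide, counting only nucleated objects.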